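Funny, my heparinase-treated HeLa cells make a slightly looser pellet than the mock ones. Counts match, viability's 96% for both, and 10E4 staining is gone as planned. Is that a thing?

It's plausible, yes, and nothing to worry about. Heparan sulfate contributes to surface charge and to how cells stick together, so removing it could change how they pack, although small handling differences can do the same. With matching counts, 96% viability and 10E4 staining gone, your digestion worked and the cells are fine.

Just leave a little liquid behind when aspirating so you don't lose the softer pellet, and carry on with your assay promptly, since heparan sulfate starts returning within a few hours at 37 °C.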